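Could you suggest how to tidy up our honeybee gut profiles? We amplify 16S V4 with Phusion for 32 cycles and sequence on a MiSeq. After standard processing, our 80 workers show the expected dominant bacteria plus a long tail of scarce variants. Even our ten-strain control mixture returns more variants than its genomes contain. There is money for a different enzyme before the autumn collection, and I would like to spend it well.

Most people would buy the highest-fidelity enzyme available, but denoising already removes most miscopied bases. Your extras may be chimeras, which software often misses, and similarly accurate enzymes can differ severalfold in making them.

Run the ten-strain mixture with Phusion, AccuPrime and KAPA HiFi, at 32 cycles and below. List all two-parent hybrids of its known sequences. Count a read as chimeric when it fits a hybrid at least three bases better than any genuine sequence. Buy on the chimeric share of reads, checking denoised errors and yield, and cycle as little as possible.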